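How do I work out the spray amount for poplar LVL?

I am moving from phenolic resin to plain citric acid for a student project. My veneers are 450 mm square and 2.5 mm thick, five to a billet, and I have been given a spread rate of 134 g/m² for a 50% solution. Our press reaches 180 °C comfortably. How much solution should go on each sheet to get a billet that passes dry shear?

Four sheets get about 27 g each, all on one side, and the fifth gets none. That is 0.2025 m² × 134 g/m² per joint, or roughly 109 g deposited per billet.

You might have counted eight internal faces, but only four should be sprayed. With this binder, a treated face bonds well to raw poplar, while two equally treated faces can delaminate badly.

Flag the coated sides and oven-dry the veneers at 60 °C for six hours. Pile them with the coatings up and the grain running one way, then cap them with the raw sheet. Your 180 °C cycle is five minutes at 1.5 MPa, ten at 3 MPa, and then 150 seconds each at 1.5 and 0.5 MPa. Aim for at least 1 N/mm². If a seam opens, look for an upside-down ply or spray drift before reaching for extra acid.

The reason two coats misbehave has not been established, and the observation is qualitative. You can investigate by making several otherwise identical billets with 27/0, 13.5/13.5 and 27/27 g across each joint.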